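The micronucleus assay is meant to detect chemicals that damage chromosomes. In cultured lymphoblastoid cells, oestradiol can pass as harmless after the standard day of exposure yet test positive after two, possibly because stalled cells need longer to divide. Any test timed for prompt responders risks recording tardy ones as negative.

**Worked case**

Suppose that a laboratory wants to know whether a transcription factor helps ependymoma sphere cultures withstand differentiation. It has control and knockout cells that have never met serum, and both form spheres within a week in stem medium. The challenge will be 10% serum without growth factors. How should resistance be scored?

It is tempting to borrow the familiar week, much as the toxicologist borrows the standard day. But cells under pressure may need far longer. In H3K27M glioma, both genotypes first attach and suffer losses, and control spheres may return only weeks later. Should ependymoma behave similarly, early scoring would understate the factor's role. A control pilot, imaged weekly, would test that suspicion.

Seed a million cells per T25, since resistant cells may be rare. Maintain serum through any die-off, retaining floating cells, and count spheres after at least four to five weeks. Controls that stay sphere-free for months make the assay uninformative. If spheres do return, measure the factor separately in floating and attached cells, as attached controls may silence it and mimic the knockout.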